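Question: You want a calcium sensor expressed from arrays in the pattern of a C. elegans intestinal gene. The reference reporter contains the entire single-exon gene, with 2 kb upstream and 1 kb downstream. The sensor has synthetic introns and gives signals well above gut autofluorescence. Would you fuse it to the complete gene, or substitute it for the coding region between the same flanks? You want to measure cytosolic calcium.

Model answer: Gut autofluorescence would ordinarily be the first concern, but the sensor comfortably exceeds it.

Substitution removes the inside of a gene whose pattern was established intact. This can lose tissue-specific expression when the discarded introns hold regulatory information. The glb-12 flanks, for instance, work in the somatic gonad only with native introns, probably because these contain enhancers. Synthetic introns cannot replace them, although co-injected PCR fragments of the native ones, at 2–6 ng/µL each, can.

A single-exon gene has no introns to lose, so there are none to restore. Fusion, meanwhile, could drag the sensor to wherever the native protein resides, and would overproduce that protein.

I would choose substitution, inject the cassette at 50 ng/µL with myo-2p::mCherry at 2.5 ng/µL, and record from expressing intestinal cells in several lines.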